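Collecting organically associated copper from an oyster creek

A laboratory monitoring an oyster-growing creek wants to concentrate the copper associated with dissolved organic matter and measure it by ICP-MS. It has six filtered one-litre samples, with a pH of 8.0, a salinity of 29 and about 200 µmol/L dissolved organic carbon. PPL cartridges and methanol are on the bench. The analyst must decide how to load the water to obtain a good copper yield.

Most analysts would first load the filtrate at its natural pH, and here they would be right. That choice costs yield in fresh water, where acidifying to pH 2 retains about four times the organic matter and, despite dissociating some complexes, roughly doubles the copper collected. The advantage for copper disappears by a salinity of about 17, however, and this creek is at 29. Natural pH should recover as much copper or more. Load the samples unadjusted, elute with methanol, and report blank-corrected copper extractable by PPL at natural pH.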